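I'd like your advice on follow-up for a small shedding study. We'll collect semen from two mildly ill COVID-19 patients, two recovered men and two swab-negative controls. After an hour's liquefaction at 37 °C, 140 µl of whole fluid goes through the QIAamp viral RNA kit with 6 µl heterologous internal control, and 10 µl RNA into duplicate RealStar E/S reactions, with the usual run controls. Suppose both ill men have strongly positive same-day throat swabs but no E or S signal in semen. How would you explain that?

The obvious reading is that these men had respiratory infection without detectable shedding into semen. Semen can impair RNA extraction and inhibit amplification, so could the negatives be false? Your internal control goes through the same column and reaction, and interference strong enough to hide an appreciable viral load would delay or abolish its signal. With that control amplifying normally, as a valid negative requires, inhibition is an unlikely explanation.

I would therefore take the result at face value. Mild COVID-19 seldom puts much virus into the blood, leaving little opportunity to seed the genital tract, however high the throat load. These two men had no detectable viral RNA in their semen that day.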